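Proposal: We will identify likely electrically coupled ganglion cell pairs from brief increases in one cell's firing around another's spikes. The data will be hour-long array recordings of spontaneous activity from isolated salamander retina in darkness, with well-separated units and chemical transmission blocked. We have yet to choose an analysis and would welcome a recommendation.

Review: Brief excitation can be misread as coupling when the experimenter's stimulus might itself make cells more excitable. Following optic nerve shocks, it persists under gap-junction blockade even as later suppression is lost. Each phase then requires separate evidence, which absent antidromic spikes and negative bath controls don't supply.

Your spikes, however, arise spontaneously, so there is no imposed volley to have that effect. Coupling's contribution to natural correlated firing is well established, and the standard analysis applies. Compute pairwise cross-correlograms with submillisecond bins, compare them with spike-jittered versions, and list pairs with sharp peaks within a few milliseconds on both sides of zero as likely coupled.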